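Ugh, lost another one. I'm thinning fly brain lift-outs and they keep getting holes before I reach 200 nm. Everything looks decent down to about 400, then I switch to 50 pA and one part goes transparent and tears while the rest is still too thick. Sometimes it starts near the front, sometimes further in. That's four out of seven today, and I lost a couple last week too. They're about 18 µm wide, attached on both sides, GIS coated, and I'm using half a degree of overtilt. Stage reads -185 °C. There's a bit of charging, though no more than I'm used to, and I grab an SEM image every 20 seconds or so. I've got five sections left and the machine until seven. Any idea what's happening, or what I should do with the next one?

My best bet is that they're bowing. An 18 µm span fixed at both ends can buckle as it thins, pushing one patch into the beam, which would explain why the holes move around. Next likeliest is the platinum failing locally, then drift from charging.

Pause the next one at 500 nm and compare ion images before and after a short polish. If the edge curves, it's bowing. If the platinum disappears at one spot and damage runs back from there, it's the coat, so add GIS with the leading edges facing the needle. If the whole edge shifts but stays straight, mill in short bursts and reposition, adding a brief sputter coat if available. Holes behind a straight, intact edge could be tracheae or cracks, so move the window sideways.

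I'd change the geometry on this one anyway. While it's still about 1 µm thick, cut a stress relief notch near one end. Below that, thin only the best 8 to 10 µm, leaving thick, stepped shoulders. Use 100 pA down to 500 nm, then 30 pA, taking a little from each face in turn. Keep the half degree for the final passes, checking that the pattern isn't eating the platinum. Cut the SEM to one fast frame at 2 to 3 kV between passes, since it adds charge and dose.

Stop at about 250 nm, or as soon as any patch goes transparent, and don't chase the thick parts. If it still bows, free one side on the following section while it's thick, provided the other attachment is solid, and use a 5 to 6 µm window.

Try this on your least precious section first. If it works, take the other four to 1 µm and save the last 90 minutes for polishing and unloading. If it doesn't, stop the rest at 300 to 350 nm, which can still give useful tomograms of membranes and organelles.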